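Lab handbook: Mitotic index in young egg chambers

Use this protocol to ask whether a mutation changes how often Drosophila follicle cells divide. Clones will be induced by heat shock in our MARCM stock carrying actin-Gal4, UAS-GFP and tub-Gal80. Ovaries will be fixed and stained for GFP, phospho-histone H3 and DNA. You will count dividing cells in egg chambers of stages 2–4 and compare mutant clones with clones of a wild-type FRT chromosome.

1. Stage each chamber first. In one set of stocks with this driver and repressor, apparently leaky GFP appears in follicle cells from stage 6, so non-mutant cells can be mistaken for mutant ones. Stages 2–4 precede that problem.
2. Process control clones alongside mutant clones. They provide the baseline, and remain good practice because early stages are not proven entirely free of leak.
3. Score green cells as clone cells in the usual way, since these stages are suitable. Divide the number positive for phospho-histone H3 by all green cells, and compare genotypes.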